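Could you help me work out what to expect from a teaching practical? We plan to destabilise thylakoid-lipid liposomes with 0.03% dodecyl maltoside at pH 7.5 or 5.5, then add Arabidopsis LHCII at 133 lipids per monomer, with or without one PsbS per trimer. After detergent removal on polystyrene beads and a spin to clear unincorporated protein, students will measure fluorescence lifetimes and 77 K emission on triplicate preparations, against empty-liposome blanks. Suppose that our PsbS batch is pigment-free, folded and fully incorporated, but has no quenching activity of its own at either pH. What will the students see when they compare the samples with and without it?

My first thought is that even inactive PsbS takes up space, and crowding quenches LHCII. There are about 400 lipids per trimer, giving roughly 130 nm² of bilayer plus 40 nm² for the trimer. One PsbS adds roughly 10 nm², so protein coverage rises only from about 24% to 28%, while the lipid available per trimer stays the same. Substantial extra quenching would need a much larger change in packing.

Next I wonder about the detergent arriving with PsbS, since leftover maltoside could separate LHCII clusters and lengthen lifetimes. Beads in ordinary excess should absorb that small addition. They also take up some lipid, and the spin removes aggregated LHCII, but fully incorporated PsbS gives me little reason to expect unequal losses. Being pigment-free, it adds no chlorophyll emission either.

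So I expect the students to see essentially the same lifetimes and 77 K spectra with and without PsbS at each pH. Both samples should already be partly quenched by LHCII self-association, with lifetimes of roughly 1–3 ns against about 4 ns in detergent, and a 680 nm peak with some emission near 700 nm. Any further quenching at pH 5.5 should appear in both, and the blanks should show only background.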